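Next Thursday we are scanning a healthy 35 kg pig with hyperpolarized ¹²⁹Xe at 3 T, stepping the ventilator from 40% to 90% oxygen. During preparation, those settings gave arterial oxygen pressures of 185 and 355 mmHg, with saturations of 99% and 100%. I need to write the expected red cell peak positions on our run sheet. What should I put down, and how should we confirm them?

A quick answer of "no change," based on human saturation curves, would probably miss by nearly 2 ppm. In pigs the peak moves downward with added oxygen, seemingly well past saturation.

Work from arterial pressure instead: 208.8 − 0.01 × (PaO₂ − 180) gives about 208.8 and 207.1 ppm. These are tentative figures, so take fresh blood gases after 20 minutes at each setting, scan, and repeat at 40%. The membrane peak should hold near 197 ppm while the red cell peak approaches it and then retreats.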